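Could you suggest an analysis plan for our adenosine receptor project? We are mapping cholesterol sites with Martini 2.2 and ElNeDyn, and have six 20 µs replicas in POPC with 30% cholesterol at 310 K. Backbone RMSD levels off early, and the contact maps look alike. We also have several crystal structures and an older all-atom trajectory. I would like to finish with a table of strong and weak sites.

Before making the table, establish that the grooves kept their shape. ElNeDyn ties backbone beads together, so an inward-facing aromatic can turn into the lipid in all six replicas without disturbing RMSD.

1. List bulky residues in and beside each groove, including sites known from homologues.
2. Map a crystal structure to beads. Measure each residue's distance x from its outermost bead to a core backbone bead, then follow x through your runs.
3. Treat a lasting outward flip as artificial if the crystals and all-atom trajectory consistently show the residue inward.
4. Calculate occupancy separately for native and flipped frames. Rerun if they differ or native frames are scarce.
5. Restart from the inward orientation, applying V = ½k(x − x₀)² to just those residues throughout equilibration and production. Use the reference distance for x₀ and start with k ≈ RT/σ², where σ is the atomistic standard deviation. Adjust k only to reproduce orientation.
6. Verify x, check that distant sites barely move, and tabulate both sets of occupancies.

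A flip can block or create contacts, so examine your strong sites too.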